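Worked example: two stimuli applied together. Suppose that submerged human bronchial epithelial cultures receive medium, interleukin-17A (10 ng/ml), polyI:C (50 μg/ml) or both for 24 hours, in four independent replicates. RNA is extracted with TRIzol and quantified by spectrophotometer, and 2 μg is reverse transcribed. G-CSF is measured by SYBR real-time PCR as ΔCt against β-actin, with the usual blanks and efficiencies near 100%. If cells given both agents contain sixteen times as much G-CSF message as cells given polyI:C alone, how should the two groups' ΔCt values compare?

PolyI:C at 50 μg/ml for 24 hours can stress epithelial cells and lower β-actin message, which matters because ΔCt depends on the reference as well as the target. Here, however, both groups receive the same dose for the same time, so that shared effect cancels. To alter the comparison by even one cycle, adding interleukin-17A would have to change β-actin twofold in equal amounts of RNA. There is little reason to expect that from a cytokine acting mainly on inflammatory transcripts, so the ordinary calculation applies.

Define ΔCt as Ct(G-CSF) minus Ct(β-actin). At efficiencies near 100%, product doubles each cycle. Sixteen times as much starting message represents four doublings, so G-CSF reaches threshold four cycles earlier.

The group given both agents should therefore have a ΔCt about 4 cycles lower than the group given polyI:C alone. If polyI:C alone gave a ΔCt of 10, for example, the combination would give 6. Then ΔΔCt is −4, and relative expression is 2⁴, or 16.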